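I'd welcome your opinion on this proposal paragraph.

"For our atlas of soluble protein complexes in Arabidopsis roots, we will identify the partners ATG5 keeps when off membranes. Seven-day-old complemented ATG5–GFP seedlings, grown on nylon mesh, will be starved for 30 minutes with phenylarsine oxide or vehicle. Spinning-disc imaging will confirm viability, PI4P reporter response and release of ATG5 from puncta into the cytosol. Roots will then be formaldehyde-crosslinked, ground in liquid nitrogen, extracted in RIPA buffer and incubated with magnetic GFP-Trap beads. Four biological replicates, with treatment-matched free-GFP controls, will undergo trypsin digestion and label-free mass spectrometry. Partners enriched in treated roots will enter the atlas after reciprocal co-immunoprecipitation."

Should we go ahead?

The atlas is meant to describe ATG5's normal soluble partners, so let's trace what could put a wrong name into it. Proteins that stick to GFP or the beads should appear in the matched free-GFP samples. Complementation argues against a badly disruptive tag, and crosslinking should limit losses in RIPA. Imaging will catch dead roots, but would it catch failed release? It shows only whether ATG5 is clustered. If the drug stalls assembly and leaves ATG5 on many tiny membranes, we could see the same diffuse glow as from free protein. RIPA would then dissolve those membranes and deliver their crosslinked complexes to the beads. Reciprocal co-immunoprecipitation would confirm them, and we would catalogue membrane partners as soluble.

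I would make two changes. First, we should fractionate identically treated and vehicle roots without detergent, at about 137,000 × g for 20 minutes, and blot ATG5 in total, pellet and supernatant beside membrane and soluble markers. Unless it shifts out of the pellet, we drop the claim of release. Second, we should purify from membrane-free supernatants, admitting partners enriched over free GFP that also appear without the drug.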